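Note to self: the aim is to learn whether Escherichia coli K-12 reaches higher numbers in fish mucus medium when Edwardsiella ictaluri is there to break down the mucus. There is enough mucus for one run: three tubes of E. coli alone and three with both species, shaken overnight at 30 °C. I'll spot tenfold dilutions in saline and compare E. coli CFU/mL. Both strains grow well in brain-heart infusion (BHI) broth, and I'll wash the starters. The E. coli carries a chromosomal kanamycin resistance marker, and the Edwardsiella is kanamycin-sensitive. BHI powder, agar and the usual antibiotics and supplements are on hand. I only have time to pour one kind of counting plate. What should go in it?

Picture what lands in one spot from a mixed tube. Suppose E. coli reaches ten million cells per millilitre and Edwardsiella reaches a billion. Ten microlitres of the ten-thousandfold dilution then carries about ten E. coli and a thousand Edwardsiella. Those densities are only illustrative, but your single run has to survive such an imbalance.

On plain BHI, speed favours E. coli, which forms colonies overnight, while E. ictaluri usually needs about two days. At equal numbers, that might separate them well enough. However, a thousand tiny colonies within one spot can merge into a film, making counts uncertain in only the mixed tubes. Kanamycin should remove that ambiguity.

Could resistant Edwardsiella inflate the count? Even at a generous one mutant per million cells, only about one such spot in a thousand would contain one. Could E. coli shelter its sensitive neighbours? The usual resistance enzyme modifies kanamycin inside the cell, so the satellite growth familiar from ampicillin is unlikely. Mucus might bind some drug, but after dilution there is very little of it against a whole plate of antibiotic.

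The opposite worry is losing genuine E. coli. A chromosomal marker makes less enzyme than a multicopy plasmid, and overnight cells may be stressed. Still, the usual markers are expressed continuously, so cells should arrive already protected against a moderate dose. Any small loss would probably be hidden by the counting noise, which is about twenty percent for twenty-five colonies.

Finally, the base needs only to recover the cells. Your strain already grows well in BHI, so supplements have no obvious job, and bile salts would add needless stress.

Pour BHI with 1.5 percent agar and kanamycin at 25 micrograms per millilitre, added once the agar has cooled to about 55 °C. Spot both starters on a spare plate to confirm that only E. coli grows. I am quite sure this will give the count you need.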